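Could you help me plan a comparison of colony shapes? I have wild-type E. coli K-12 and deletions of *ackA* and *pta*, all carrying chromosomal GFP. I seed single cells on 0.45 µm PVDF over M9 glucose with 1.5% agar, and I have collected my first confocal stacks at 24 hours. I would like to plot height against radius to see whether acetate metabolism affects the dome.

Each stack records both where cells multiplied and where they travelled. Although 1.5% agar blocks swimming through the gel, your cells live on the membrane, where flagella can still move them, possibly through a film of liquid. Colonies become uneven and differ from one another, so averaging around the center can blur away a modest acetate phenotype.

1. Delete the flagellin gene, *fliC*, from your GFP parent, and make this your control.
2. Rebuild both metabolic deletions in it. Keep *flu* and *fimA*, since reproducibility does not require removing these phase-variable adhesins and their loss could change the dome.
3. Image the old and new parents at 24 hours, starting from well-separated single founders. Check that the new one has circular outlines, matching profiles in different directions, and replicates that overlap.
4. Then average radially and compare height, diameter and local slope at matched ages.

Support for the deletion is visual and comes from one setup, so use your pilot to judge how much scatter remains.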